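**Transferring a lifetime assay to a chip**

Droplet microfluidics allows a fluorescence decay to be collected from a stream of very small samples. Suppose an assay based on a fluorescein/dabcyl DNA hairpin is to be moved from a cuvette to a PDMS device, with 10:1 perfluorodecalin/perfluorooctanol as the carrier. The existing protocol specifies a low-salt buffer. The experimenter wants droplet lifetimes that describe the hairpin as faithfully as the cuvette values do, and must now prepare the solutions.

The existing buffer should be replaced. In these droplets, low salt distorts the hairpin's decay, and the result can pass for normal molecular behaviour. Cuvette measurements give no warning, because there the decay is identical at low salt and at 150 mM NaCl. Raising NaCl to 150 mM brings the droplet decay into agreement with the cuvette. Prepare 1 µM DNA in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, and feed every aqueous inlet with this buffer. Adopt the same starting point for similar labelled DNAs.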